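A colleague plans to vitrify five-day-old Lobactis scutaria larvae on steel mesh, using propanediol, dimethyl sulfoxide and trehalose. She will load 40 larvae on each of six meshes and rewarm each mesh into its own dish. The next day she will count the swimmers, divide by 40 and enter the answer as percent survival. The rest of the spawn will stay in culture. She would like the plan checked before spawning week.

The plan needs a size measurement and a different column heading. Larvae treated this way come back looking and swimming normally, but with only about a third to a half of their usual volume. They probably crack into pieces that keep swimming, which would let one larva score several times, although each might simply shrink. Finding fewer than 40 swimmers would not settle this, since deaths can hide splitting.

At 24 hours she should count only normally shaped bodies that swim directionally, leaving out anything stationary, spinning or irregular. The undersized swimmers pass that test, so she should also photograph them and untreated larvae of the same batch and age, with a stage micrometer, in a shallow well with a flat meniscus. An ellipse fitted to each outline gives V = (4/3)πb²c, where b and c are half the major and minor axes. She can then compare histograms and medians.

I would approve the plan with the column renamed "swimmers recovered per larva loaded" and volume relative to controls entered beside it.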